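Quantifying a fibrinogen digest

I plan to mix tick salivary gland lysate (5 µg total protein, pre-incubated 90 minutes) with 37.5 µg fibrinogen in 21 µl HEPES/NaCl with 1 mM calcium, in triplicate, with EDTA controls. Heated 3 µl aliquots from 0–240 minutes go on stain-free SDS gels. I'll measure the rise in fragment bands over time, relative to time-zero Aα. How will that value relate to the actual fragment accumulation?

The value should track the real accumulation of the fragments you resolve, rising as they form and levelling off or falling if they are cut further. It is a good relative measure for comparing time points and conditions.

One might wonder whether lysate proteins running at the same positions would be counted as fragments, but the amounts are too small to matter. Each 3 µl aliquot contains about 5.4 µg of fibrinogen, of which roughly 2 µg is Aα, and only about 0.7 µg of lysate spread over many bands. Even a prominent protein making up a tenth of the lysate would contribute about 0.07 µg, roughly 3–4% of the Aα reference by mass.

That contribution is also present at time zero, so it drops out when you measure the rise. To mimic accumulation, the lysate would have to generate substantial new bands during the assay. There is too little of it for that, and any rapid self-digestion will have occurred during the 90-minute pre-incubation.

For each aliquot, subtract the time-zero signal in the fragment region and divide by time-zero Aα. Stain-free fluorescence depends on tryptophan content, so report the result as relative signal, not as an exact mass or molar yield. A rise that is reproducible across the triplicates and suppressed by EDTA indicates metal-dependent cleavage of fibrinogen.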